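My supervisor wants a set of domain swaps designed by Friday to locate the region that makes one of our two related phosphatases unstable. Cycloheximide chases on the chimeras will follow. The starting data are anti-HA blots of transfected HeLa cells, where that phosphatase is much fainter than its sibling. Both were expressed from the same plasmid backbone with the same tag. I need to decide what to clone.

The swaps assume that the faint band reflects instability, and I haven't even established that it reflects the protein. Our backbone could be restricting one coding sequence far more than the other, leaving me mapping a gap that another plasmid would erase.

I'll first transfer both parents into a vector with a different 5′ untranslated region, retaining tags and Kozak sequences, and blot all four together. If the loading-corrected ratio between them nears one, the case for chimeras goes away. If the gap survives, I'll check mRNA and turnover, then choose junctions.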